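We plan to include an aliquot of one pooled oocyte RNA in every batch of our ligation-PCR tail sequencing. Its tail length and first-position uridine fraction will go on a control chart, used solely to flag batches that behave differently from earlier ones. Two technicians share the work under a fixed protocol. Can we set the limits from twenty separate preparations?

Twenty repeats of one method will say nothing about that method's bias, which often makes such limits misleadingly tight. Tail amplicons are a case in point: they can show uridine about as often as adenosine at the first position when other methods see little.

That trouble arises only when scatter within a method is used to support a claim beyond it, such as what the tails really contain. Your chart makes no such claim. It asks whether the assay is giving its customary reading, and variation within the protocol is exactly the yardstick for that.

So go ahead. Spread the twenty preparations across both technicians and ordinary working days, starting each from the ligation. Set limits at the mean plus or minus three standard deviations, and investigate batches that fall outside them.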